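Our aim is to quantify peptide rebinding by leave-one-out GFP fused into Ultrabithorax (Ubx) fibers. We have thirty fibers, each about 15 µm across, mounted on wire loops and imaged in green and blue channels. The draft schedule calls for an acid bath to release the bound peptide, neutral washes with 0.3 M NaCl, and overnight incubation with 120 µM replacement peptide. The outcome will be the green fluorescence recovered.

The 0.3 M washes leave Ubx's positive charge poorly screened. The emptied pocket's negative rim probably binds the fiber, so recovery would understate sensing ability.

We will therefore use 1.25 M NaCl for both stripping and refolding. We will avoid 0.5 M, which is inadequate, and 1.5 M, where background obscures binding. Half the fibers will receive no replacement peptide. Green intensity will be normalized to diameter and blue dityrosine fluorescence, then to untreated fibers. Since supporting evidence is limited, we will claim rebinding only if peptide-treated fibers clearly exceed these controls.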